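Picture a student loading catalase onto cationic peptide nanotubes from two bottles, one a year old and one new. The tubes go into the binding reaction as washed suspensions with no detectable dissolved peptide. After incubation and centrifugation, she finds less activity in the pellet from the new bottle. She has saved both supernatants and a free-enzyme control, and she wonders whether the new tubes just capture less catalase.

Numbers like hers arise from a partition. Some enzyme sticks to the tubes and travels to the bottom, while the rest stays in the liquid. A preparation with less exposed surface generally carries less down.

Now, an old bottle beating a new one can have another explanation. When tubes grow in the enzyme's presence, loose peptide molecules may inhibit it, and powder that assembled during storage releases fewer of them. But look at what her catalase actually met. It met washed tubes with no measurable peptide in solution. That explanation has nothing to work with, and another round of assembly and purification would gain her nothing.

So she should do the ordinary bookkeeping. She measures protein and activity in each supernatant, then divides each pellet's total activity by that of the free control. If the activity missing from the weaker pellet turns up in its supernatant, her reading is right. She then titrates catalase against a fixed mass of each preparation, finds where binding levels off, and uses enough tubes to stay below that load.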